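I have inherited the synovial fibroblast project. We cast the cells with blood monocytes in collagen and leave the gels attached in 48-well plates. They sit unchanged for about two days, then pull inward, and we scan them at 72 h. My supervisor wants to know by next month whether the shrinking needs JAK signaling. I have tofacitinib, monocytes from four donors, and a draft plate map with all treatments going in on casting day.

Two quiet days separate that dose from the contraction, and I cannot assume it covers them. In such gels, tofacitinib given at casting can leave contraction intact yet largely block it when given a day later. TGF-β receptor inhibition can behave the opposite way.

I will run triplicates per donor with vehicle, 1 µM at 0 h, or 1 µM first added at 24 h into the existing medium. Delayed drug against vehicle, paired by donor, is my primary comparison. Evidence for that particular hour is thin, so before accepting a negative I will check phospho-STAT3 suppression and try other times.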